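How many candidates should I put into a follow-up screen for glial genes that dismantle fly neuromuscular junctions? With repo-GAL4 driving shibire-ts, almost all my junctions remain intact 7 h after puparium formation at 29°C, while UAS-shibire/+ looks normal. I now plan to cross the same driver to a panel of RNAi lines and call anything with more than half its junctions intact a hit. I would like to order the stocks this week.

Cross repo-GAL4 to your background strain before ordering, and score the offspring beside both existing genotypes under identical conditions. This driver alone can arrest half or more of junctions, which UAS-only animals cannot reveal. It could explain most of your shibire result and make every RNAi line a hit.

Recalculate your effect as experimental arrest minus the higher control. Evidence across stocks is sparse, so trust your own measurement. If the driver baseline is near zero, proceed. Otherwise, backcross or find a low-baseline driver before choosing your threshold and screen size.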